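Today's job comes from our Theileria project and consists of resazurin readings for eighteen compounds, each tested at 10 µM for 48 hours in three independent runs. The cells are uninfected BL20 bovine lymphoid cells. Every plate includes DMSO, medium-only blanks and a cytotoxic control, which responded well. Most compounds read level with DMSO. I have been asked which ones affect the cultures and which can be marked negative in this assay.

Flat resazurin readings on this project make me pause. In Theileria-transformed cells, parasite load can fall substantially while the host carries on growing, so viability alone cannot show that a compound has left the parasite untouched. But these BL20 cells are uninfected. There is no schizont whose loss could go unnoticed, and the question is whether the bovine cells tolerate the compounds. Resazurin suits that question, so I'll do the ordinary analysis.

For each plate, I'll calculate percent viability as 100 × (treated − blank) / (DMSO − blank). I'll average the replicate wells within each run, then report the mean and spread across the three runs. Compounds that fall reproducibly below the range of the DMSO controls will go on to a dilution series, to find where the effect begins.

The ones level with DMSO can be marked negative, recorded as "no detectable effect on BL20 viability at 10 µM over 48 hours." These plates need no staining or microscopy, and I can send the table this afternoon.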